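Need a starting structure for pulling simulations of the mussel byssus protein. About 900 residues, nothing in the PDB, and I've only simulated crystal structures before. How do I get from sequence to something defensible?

I'd predict it, then pull only the domains you can justify. Many byssal proteins are collagenous or disordered, and a solvated, stretched 900-residue chain is very expensive.

1. Remove the signal peptide and annotate domains, repeats and disorder with InterPro.
2. Run ColabFold or AlphaFold3 with five seeds. Keep domains with pLDDT above 70 (stored in the B-factor column) and low internal predicted aligned error. ColabFold's default search can leave glycine-rich repeats almost unaligned and predicted as coil, so if coverage is thin there, rerun with a Jackhmmer alignment before discarding them. Treat any new fold as a hypothesis.
3. If it is a preCol, build the collagen region as a triple helix with THeBuScr. Represent disordered regions with several conformers.
4. Add known hydroxyproline, DOPA, disulfides and metal sites, remembering that ordinary force fields cannot break bonds.
5. Equilibrate three replicas for 100 to 200 ns, checking that the fold holds.
6. Pull several starting structures at two or three speeds, leaving box room for full extension.

Report the features that survive changing the starting model.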